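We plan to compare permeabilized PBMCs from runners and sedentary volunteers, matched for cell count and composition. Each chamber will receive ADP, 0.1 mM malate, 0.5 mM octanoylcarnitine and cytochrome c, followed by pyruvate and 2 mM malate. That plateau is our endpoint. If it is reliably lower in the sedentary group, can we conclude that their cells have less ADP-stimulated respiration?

You are reading a rate with an earlier fuel still present, so it is fair to ask whether that fuel holds the rate down. Ingredients in a mixture don't always add to one another. In blood cells, octanoylcarnitine given during uncoupled respiration can lower flux, for reasons unknown, and electron transfer capacity is then underestimated.

That concern applies to an uncoupled reading, however. Your chambers stay coupled, and the octanoylcarnitine goes in early. Under those conditions, ADP-stimulated rates on pyruvate and malate are comparable with and without it.

So yes, a lower plateau would mean less ADP-stimulated respiration on these substrates. Run the sequence as written, with your normal background correction. The same trace also gives you fatty acid oxidation, as the flux after cytochrome c minus the low-malate flux.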